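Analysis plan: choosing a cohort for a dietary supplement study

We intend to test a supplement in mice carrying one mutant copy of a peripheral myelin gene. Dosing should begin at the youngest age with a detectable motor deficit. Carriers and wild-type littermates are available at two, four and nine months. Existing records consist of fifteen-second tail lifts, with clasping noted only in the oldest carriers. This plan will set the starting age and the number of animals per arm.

The starting age will not be taken from the existing records. Mildly affected mice may keep a normal spread for the first couple of minutes and then narrow gradually, whereas healthy mice generally remain spread for six. Relying on fifteen-second lifts could therefore postpone treatment until disease is advanced. The two younger cohorts will be reassessed first.

1. After ethical approval, each animal will be filmed hanging by the tail from a fixed support for six continuous minutes, with its abdomen visible. Distress will end the session. Short trials separated by rests will not be substituted.
2. An observer blind to genotype will measure the angle formed by lines from the tail base to each heel every ten seconds, omitting frames with twisting or climbing. This sampling rule is unvalidated and is fixed in advance for consistency.
3. Angles will be averaged per mouse over minutes 1–2 and 4–5. Genotypes will be compared in both windows at each age, with the late angle as the primary outcome. Late minus early angle will describe progressive closure.
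4. Wild-type littermates will define the normal range. If many close late, we will examine the apparatus and background strain before proceeding. We will also plot each minute, because the windows have support from only one model at one age.
5. Dosing will start at the youngest age with late narrowing corroborated by rotarod and nerve conduction. Negative findings will be reported with their duration and will not be taken to exclude neuropathy.
6. For 80% power at a two-sided 5% level, each arm will need roughly 16 × (s/d)² mice. Here s is the standard deviation of our wild types' late angles, and d is the smallest worthwhile improvement in degrees. Numbers will be increased if carriers vary more.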